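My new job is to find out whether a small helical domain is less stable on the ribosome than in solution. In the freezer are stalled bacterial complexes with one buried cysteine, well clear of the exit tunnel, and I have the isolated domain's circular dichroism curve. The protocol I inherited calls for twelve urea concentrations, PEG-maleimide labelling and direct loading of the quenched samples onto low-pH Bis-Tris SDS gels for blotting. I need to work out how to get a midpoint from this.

The chains will still carry their tRNA when they reach the gel, and each lane will have a different urea history. Peptidyl-tRNA can run faster after intermediate urea concentrations, even in SDS. I could mistake that dip for clipping, release or unfolding, or lose signal from a fixed row of boxes. The effect is known from one protein system and its mechanism is unsettled, so I must map it myself.

First I will run the series without PEG-maleimide, digesting part of each sample with RNase A after incubation. If the digests run level at the free-chain position, any dip depends on the tRNA. If they do not, I will look for incomplete digestion, proteolysis or gel distortion.

Then I will box the labelled series lane by lane and calculate f = labelled/(labelled + unlabelled). I will fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for baseline a, amplitude b and midpoint C. Because ribosomes dissociate, I will stay below about 3 M and fix m at the isolated domain's value, assuming it carries over.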